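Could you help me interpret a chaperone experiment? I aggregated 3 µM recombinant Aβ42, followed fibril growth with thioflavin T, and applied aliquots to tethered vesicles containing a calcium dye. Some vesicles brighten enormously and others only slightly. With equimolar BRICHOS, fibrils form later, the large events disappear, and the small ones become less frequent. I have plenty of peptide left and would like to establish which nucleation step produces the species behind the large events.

An influx signal depends on both how many oligomers exist and whether they remain active. BRICHOS could therefore erase your large events by neutralising oligomers after they form. Complete loss is a warning, because blocking fibril surfaces should leave primary production running. The partly reduced small events could be the true secondary product.

Count large and small events separately throughout these tests.

1. Sample from early lag to plateau at several monomer concentrations, comparing inhibited reactions at their own half-times. A substantial rise ahead of fibril mass suggests primary formation, whereas secondary products rise as fibrils grow.
2. Add about 2% fibril seeds and confirm that the lag largely disappears. Secondary products should dominate, and primary products should become scarce.
3. Try a chemically unrelated secondary-nucleation inhibitor, which should spare a primary population.
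4. Add BRICHOS to preformed aggregates containing both populations. Losing large events here shows an effect after formation.

Assign a pathway when the tests agree. Until then, report that the large-event activity was abolished and its origin is unresolved.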